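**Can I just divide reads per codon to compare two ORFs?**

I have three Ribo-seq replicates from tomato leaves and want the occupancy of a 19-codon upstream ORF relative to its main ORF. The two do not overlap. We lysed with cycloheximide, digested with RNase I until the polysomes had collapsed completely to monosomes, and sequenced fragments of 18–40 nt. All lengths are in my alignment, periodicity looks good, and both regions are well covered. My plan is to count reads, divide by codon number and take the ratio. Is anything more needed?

**Best answer:** Your plan is right for these libraries.

The time to worry about this comparison is when only about 27–36 nt has been collected. Ribosomes with an empty A-site leave footprints of about 21–25 nt, even in cycloheximide, and those can be overrepresented near start codons. One lab's evidence also places them at stops and in leaders. Losing them probably makes a short upstream ORF look somewhat emptier relative to its main ORF, although the picture across labs is mixed.

You sequenced 18–40 nt and kept every length, so both classes are already counted. Your digestion also left no appreciable disome pool to be discarded. Go ahead in the ordinary way:

1. Confirm the coordinates of both ORFs on the transcript isoform expressed in your leaves.
2. Calibrate the P-site offset for each read length against annotated start and stop codons. The same plots let you check where the shorter reads fall in your own samples. If there are few of them, that is common and does not indicate failure.
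3. Count uniquely mapped footprints whose P-sites lie within each ORF, pooling the footprint lengths. Apply the same boundary rules to both regions.
4. Divide each count by that ORF's number of codons.
5. Divide the upstream density by the main ORF density within each replicate. Sequencing depth cancels because both numbers come from one library, and transcript abundance cancels provided both ORFs sit on the same mRNAs.
6. Report the three ratios, their mean and their spread, together with the raw counts and your fragment range.

Do not multiply the result by a correction factor or describe it as a lower bound on account of size selection, because there is no excluded class to restore. Call it relative ribosome occupancy, bearing in mind that density reflects both how often ribosomes enter an ORF and how long they stay.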